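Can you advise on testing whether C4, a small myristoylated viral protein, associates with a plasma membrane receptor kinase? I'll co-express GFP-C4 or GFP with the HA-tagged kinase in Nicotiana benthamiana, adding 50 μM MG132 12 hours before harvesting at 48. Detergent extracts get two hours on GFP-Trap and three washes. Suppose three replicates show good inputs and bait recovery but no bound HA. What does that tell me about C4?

It tells you very little about native C4, because the tag is on the wrong end. Myristoylation requires an N-terminal glycine, exposed when the initiator methionine is removed. In GFP-C4 that glycine is internal, so the fusion cannot be myristoylated and will probably lose much of its plasma membrane targeting. It may never meet the kinase, however good your inputs and bait recovery look. GFP's bulk is a lesser concern, as small proteins often tolerate it at a suitable position.

Repeat the experiment with C4-GFP, keeping the native N-terminus, and confirm membrane localisation by confocal imaging. Include a G2A version to test whether any association depends on myristoylation.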